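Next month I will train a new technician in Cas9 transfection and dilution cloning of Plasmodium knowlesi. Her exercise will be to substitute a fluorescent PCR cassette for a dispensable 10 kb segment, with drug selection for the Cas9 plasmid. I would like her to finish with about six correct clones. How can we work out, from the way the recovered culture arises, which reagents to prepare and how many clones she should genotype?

Begin with who survives. The drug selects the plasmid, so the recovered culture contains E edited parasites and U unedited ones. Its edited share is f = E/(E + U). If both kinds clone equally well, N clones contain about Nf edited ones, and obtaining six takes N = 6/f on average.

Next, consider what sets f. A cut at the centre of 10 kb places each homology arm 5 kb away. In P. knowlesi, f decreases slowly over kilobases, so a single guide suffices. Arm length then makes a large difference. The 400 bp arms suitable beside a cut leave f small and unsteady here, making N large and unpredictable. Arms of 800 bp restore f to roughly one half, giving N of about twelve.

That value derives from one locus and guide, so have her estimate f from the fluorescent fraction after recovery. A bulk junction band cannot supply it.

Prepare the central guide and the 800 bp donor, pick comfortably more than 6/f clones, and have her genotype each for integration and loss of the starting segment.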